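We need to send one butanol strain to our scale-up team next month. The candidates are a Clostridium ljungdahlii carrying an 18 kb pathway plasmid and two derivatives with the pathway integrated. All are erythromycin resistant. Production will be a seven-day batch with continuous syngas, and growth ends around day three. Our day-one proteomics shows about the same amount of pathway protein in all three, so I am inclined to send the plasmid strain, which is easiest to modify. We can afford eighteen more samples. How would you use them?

Ties like this can arise because young cultures have had little time to diverge. By stationary phase, plasmid expression may have dropped despite erythromycin, while chromosomal expression may have persisted or increased. More than half your batch comes after growth, so that difference could decide which strain to send.

Run three cultures per strain with identical pH control and erythromycin exposure. Reserve nine samples for the most informative moment, when each culture reaches its density plateau but has not begun to decline. Locate it with a fermenter pilot, and keep the gas flowing. Use the other nine on early exponential cells from the same cultures.

Measure the enzymes against peptide standards as nanograms per microgram of soluble protein, then sum by operon and pathway. Rank on late abundance and calculate retention = late abundance ÷ early abundance. Retention clearly below one signals fading. Look for plasmid loss or deletions if expression is low.

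Evidence for this pattern is thin, so do not presume an integrant wins. Measure day-seven butanol and follow it if the rankings conflict.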